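One kind of crystal, one kind of signal: that is what a chocolate scientist might reasonably expect from magnetic resonance. Yet software built on that rule can report a crystal form that the fat does not contain. Probably the real crystals give a more complicated signal than allowed, and the leftovers are credited to another form.

Computational chemists have a comparable trap. Pegging the energies of lone atoms to an average from whole molecules distorts the interactions fitted between them. Familiar molecular shapes are predicted well, but an unfamiliar twist can release energy when it should cost some, probably because the model never learned how strongly atoms bind.

In each, a mistake made in one place surfaces in another.

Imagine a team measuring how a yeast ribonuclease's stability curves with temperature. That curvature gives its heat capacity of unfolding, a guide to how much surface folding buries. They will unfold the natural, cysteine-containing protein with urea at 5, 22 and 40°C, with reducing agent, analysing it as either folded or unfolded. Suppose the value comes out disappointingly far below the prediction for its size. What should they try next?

"Either folded or unfolded" is their version of the one-signal rule or the pegged energy, and curvature is where a mistake would surface. Overstated stability in the cold would straighten the curve, suggesting too little buried surface. More repeats would merely sharpen that answer.

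This is a lead to check, and it comes from E. coli's RNase H. Below 15°C, that enzyme's apparent stability stays level when it ought to fall. The oddity depends on one cysteine, despite reducing agent, so a cysteine-free version looks deceptively normal. With the mechanism unknown, there is no established correction, only a range to avoid.

The team should therefore measure their own protein twice each at 5, 10, 15, 22, 28, 34 and 40°C, fit the warmest five, and extend that curve downward. Cold points that follow it should stay. If they instead form a shelf above it, beyond measurement and prediction error, the team should report the shelf and fit only the temperatures above it.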